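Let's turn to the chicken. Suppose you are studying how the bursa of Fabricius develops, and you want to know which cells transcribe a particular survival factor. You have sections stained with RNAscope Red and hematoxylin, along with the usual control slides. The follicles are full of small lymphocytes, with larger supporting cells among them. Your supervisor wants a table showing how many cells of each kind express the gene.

You might start counting red cells down the eyepiece. But think about a lymphocyte. It is nearly all nucleus, you have stained that nucleus dark blue, and its neighbors press against it. A faint dot can vanish there while a big, strongly expressing cell stands out. Your table could omit a whole population.

Here is the thing to remember: that red precipitate fluoresces. Look at the same slide in fluorescence before you call anything negative.

First, take a brightfield picture for morphology. Second, without moving the stage, take another through the TRITC or Cy3 filter. Widefield will do, though confocal may help with overlapping cells.

Third, capture your dapB section at exactly the same settings. Expose long enough for weak dots, and add a short exposure if bright cells saturate. Red blood cells glow on their own, so be suspicious of anything diffuse or also present in green.

Fourth, overlay your pictures. Draw cells from brightfield and count dots from fluorescence. A dot on a shared boundary stays unassigned.

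Fifth, set limits for intensity, size and dots per cell so that fewer than one dapB cell in a hundred passes. You may write "not detected" only when a cell falls short in fluorescence and your positive probe shows that the RNA survived.

Sixth, score the same cells both ways. Within each class, divide those positive only in fluorescence by all those positive in fluorescence. That is your missed fraction. Nudge the limits and see whether your conclusion holds. You need this check because the evidence is qualitative and comes from one transcript in mouse marrow. Masking in bursa is plausible, and the overlay and thresholds are sensible but unvalidated precautions.

Finally, show both views with controls, and give percent positive separately from signal strength. Amplification makes brightness only a rough measure of abundance, and firm lineage names need markers. And don't try this with DAB, which isn't fluorescent.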